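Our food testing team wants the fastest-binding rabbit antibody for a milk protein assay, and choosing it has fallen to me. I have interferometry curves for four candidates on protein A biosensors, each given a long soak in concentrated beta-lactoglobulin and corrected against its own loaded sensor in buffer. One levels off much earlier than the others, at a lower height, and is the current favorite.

Ranking these as they stand might reward the antibody that falls off the sensor most readily. Certain antibodies let go of protein A sooner once they hold antigen. Their curves flatten early and low, which probably inflates the fitted rate. A sensor in buffer carries no complexes, so the correction leaves that extra loss in the data.

The favorite could still be fast. I cannot say how common this behavior is, particularly in rabbit antibodies, so all four need testing.

My plan is to match the loads and follow each candidate for as long as two hours in the strongest beta-lactoglobulin solution, alongside buffer and an unrelated protein. An irrelevant antibody in beta-lactoglobulin completes the controls. A raw signal that drops more steeply than its reference, solely with the right antigen, indicates induced shedding even while it remains the higher trace.

Any shedder must be measured covalently bound to amine-reactive biosensors. I will keep the other capture results in the ranking once covalent coupling reproduces their curve shapes and constants.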